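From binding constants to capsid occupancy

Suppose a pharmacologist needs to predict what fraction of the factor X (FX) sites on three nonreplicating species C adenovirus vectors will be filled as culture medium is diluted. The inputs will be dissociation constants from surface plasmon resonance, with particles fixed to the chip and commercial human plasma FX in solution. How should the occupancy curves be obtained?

For independent, equivalent sites, occupancy equals [FX]/(KD + [FX]), where [FX] is the free concentration. Well below KD, a twofold error in the constant produces a nearly twofold error in occupancy, so most of the work lies in securing KD.

It is tempting to assume that reagent faults cancel between vectors. However, FX from plasma can interfere with sensor measurements on certain adenovirus types. The evidence is a passing report involving one supplier, and it offers no correction factor. Trace factor Xa may be responsible, although the cause is unproven.

Begin by exposing half the FX to the irreversible Xa inhibitor GGACK, at a final 125 µM, for 30 minutes on ice. Handle the other half identically without inhibitor. This control is essential because it is not established how much GGACK helps or whether it changes binding. Dialyze each half and each vector separately at 4°C into pH 7.4 buffer containing 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, then quantify FX at 280 nm.

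Supplement that buffer with 0.1% bovine serum albumin and 0.05% polysorbate 20 for the run. Each half needs fresh CM5 surfaces of all three vectors, at roughly 300–5,000 response units. Deliver four concentrations at 50 µL/min, repeating one. Between injections, substitute 3 mM EDTA for the divalent ions for 2 minutes and allow 1 minute of re-equilibration. Fit the double-referenced data globally to a 1:1 model, taking no constant from a failed fit.

Agreement between repeats and between halves determines what enters the equation. When only inhibited FX behaves well, derive all three constants from it and redo earlier comparisons. When neither behaves, investigate remaining protease, aggregates and the surface. When both are steady but differ, that vector's occupancy remains unresolved, because a removed artifact cannot be distinguished from altered FX. When both are steady and agree, calculate the curves.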